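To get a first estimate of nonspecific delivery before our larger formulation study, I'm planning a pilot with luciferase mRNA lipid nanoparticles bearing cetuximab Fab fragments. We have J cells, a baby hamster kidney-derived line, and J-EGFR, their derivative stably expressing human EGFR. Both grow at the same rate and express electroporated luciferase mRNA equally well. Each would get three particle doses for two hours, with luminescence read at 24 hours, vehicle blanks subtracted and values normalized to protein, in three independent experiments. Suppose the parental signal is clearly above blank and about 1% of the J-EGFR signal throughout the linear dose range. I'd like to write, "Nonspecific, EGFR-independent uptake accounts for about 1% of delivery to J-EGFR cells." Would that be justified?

The measured quantity is delivery to J cells divided by delivery to J-EGFR cells. The proposed sentence concerns a different quantity, the share of delivery within J-EGFR cells that does not need EGFR. The two are equal if parental delivery is wholly EGFR-independent and that route works equally well in both lines.

If both conditions hold, a 1% nonspecific share gives exactly the supposed result. Several other explanations can be excluded. The parental signal is clearly above blank, so it is not instrument background. The ratio holds across the linear range, so saturation is not responsible. Matched growth, protein normalization and equal expression after electroporation account for cell number and translation.

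Electroporation, however, bypasses binding, endocytosis and endosomal escape. A stable derivative could differ from its parent in any of these steps. If its nonspecific route were three times as efficient, the true share would be 3%, with every listed control unchanged.

The first condition is also unestablished. Lacking human EGFR does not amount to lacking EGFR, and the stated facts show neither that J cells have no hamster receptor nor that these particles cannot bind it. Cetuximab discriminates strongly against mouse EGFR, but that does not settle its behaviour towards the hamster protein, particularly when many Fabs on one particle can strengthen weak binding. A little uptake through an endogenous receptor could produce a dose-proportional signal one hundredth of that in an overexpressing line. The true nonspecific share could then be well below 1%, again with identical observations.

The comparison therefore cannot assign the residual signal to a mechanism. Blocking the Fab's binding site can test that assignment, because delivery through that site should fall while nonspecific delivery should persist. Doing so in J-EGFR cells also removes the need to assume that the lines are equivalent.

The sentence is not justified by the present design, which supports only "Delivery to parental J cells was about 1% of that to J-EGFR cells." To estimate the nonspecific share, the pilot should add a saturating excess of free cetuximab Fab in both lines, and report the signal remaining in J-EGFR cells as an upper estimate, since blockade may be incomplete.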